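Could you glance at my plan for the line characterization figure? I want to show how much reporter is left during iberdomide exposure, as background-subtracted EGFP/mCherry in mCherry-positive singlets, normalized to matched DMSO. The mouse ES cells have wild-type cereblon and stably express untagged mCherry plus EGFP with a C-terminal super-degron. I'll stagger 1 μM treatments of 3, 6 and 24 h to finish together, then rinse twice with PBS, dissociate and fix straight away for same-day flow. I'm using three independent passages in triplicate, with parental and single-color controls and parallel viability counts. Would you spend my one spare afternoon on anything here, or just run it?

Your cytometer will record green and red fluorescence in each fixed cell, and you want their ratio to represent the reporter present at the end of treatment. For that, harvesting must preserve the level, green signal must track the reporter, and mCherry must be a reasonable reference.

Could the reporter recover once the rinses remove iberdomide? It would have to be translated and then mature its chromophore, and little of that can happen in the minutes before fixation. A long wait as live cells in drug-free buffer would matter, but you have none. Fixation can dim fluorescent proteins, yet the matched DMSO cells receive the same handling, so a proportional loss cancels. Finishing together also keeps culture age and staining-free processing comparable across time points.

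Might the gate discard the strongest responders? You select on untagged mCherry, so cells that lose all their EGFP still count. Parental cells define the autofluorescence floor, and single-color controls deal with spillover. Toxicity or altered growth could disturb the reference by 24 hours, but the ratio absorbs much of any shared change in expression, and the viability counts would reveal substantial harm.

What about mouse cereblon? It recruits many natural targets of this drug class poorly, which would be a concern for an ordinary degron with a weaker ligand. An optimized degron paired with a high-affinity compound such as iberdomide at 1 μM makes degradation much more plausible. In any case, you are asking how much reporter remains in this particular line, so incomplete depletion would be a valid answer. You are not claiming a degradation rate or a mechanism, which means that earlier time points or inhibitor controls would answer questions outside this figure.

Would a blot add anything? EGFP is itself the reporter, and flow measures it more quantitatively and shows any unresponsive subpopulation. Three independent passages supply the biological replication, with the triplicates covering handling variation.

I see nothing here that needs your spare afternoon. Run it as written.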